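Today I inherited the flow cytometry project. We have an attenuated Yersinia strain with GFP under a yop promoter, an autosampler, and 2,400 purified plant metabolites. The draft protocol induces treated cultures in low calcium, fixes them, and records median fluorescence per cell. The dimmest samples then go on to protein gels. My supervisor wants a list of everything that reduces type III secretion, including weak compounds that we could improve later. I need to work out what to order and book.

A quick list of dim samples could label a compound that halves secretion as inactive. GFP falls through feedback, which appears to need a block of about 70% or more. Counting more cells or relaxing the gate cannot reveal a change that never happened, and qPCR would have the same gap. I need a secretion measurement for all 2,400 metabolites.

First I will titrate known inhibitors, one of them partial, and plot each readout against secretion on gels. The threshold is poorly established, and if GFP tracks partial inhibition here, the cytometer can stay. Separation from a secretion-null mutant would not establish that.

Otherwise, I will pregrow a YopM–β-lactamase strain in low calcium at 26 °C, dispense 25 µl into 384-well plates, add compounds at about 50 µM, and incubate for two hours at 37 °C. After centrifuging, I will mix 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin and read absorbance at 490 nm after 30 minutes.

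Allowing for cell density, inhibition is 1 − (A_compound − A_null)/(A_vehicle − A_null). Replicate noise will set my cutoff, with about 30% as the detection goal. Reproducible hits advance even if their cells stay bright. I will rule out toxicity and β-lactamase inhibition, then check native effectors and translocators on gels, since substrates can respond differently.

The cytometer then helps classify hits. I will retest those that lower GFP at 37 °C in high calcium, with an lcrF deletion to show that the signal can fall further. Dimming only in low calcium suggests feedback. Dimming in both suggests an expression effect, so I would check unrelated genes and virulence plasmid copy number.

Last comes translocation into host cells, which I will inspect for toxicity. My report must say that compounds blocking only translocation would need a cell-based primary screen.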